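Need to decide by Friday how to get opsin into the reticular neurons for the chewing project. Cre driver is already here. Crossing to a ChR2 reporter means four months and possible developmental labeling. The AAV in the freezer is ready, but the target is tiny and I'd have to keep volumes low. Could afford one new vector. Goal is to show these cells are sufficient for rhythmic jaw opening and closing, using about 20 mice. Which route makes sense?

I'd go with AAV, using the freezer stock provided it's Cre-dependent and has been stored properly. A sufficiency claim depends on knowing which cells you activated. The reporter cross would label anything that ever expressed Cre, including axons from elsewhere that pass under your fiber, so you could wait four months for a less convincing result.

Use four of the mice as a pilot. Inject 30 to 50 nL at a few times 10^12 vg/mL through a fine glass pipette, at about 10 to 20 nL/min, and wait ten minutes before withdrawing. Place a 200 µm fiber roughly 300 µm above the target. After three to four weeks, try 1 to 10 mW with 5 to 10 ms pulses, recording digastric and masseter EMG alongside jaw video. Test awake if possible, since anesthesia can suppress the rhythm.

Include 40 Hz trains and a second or two of continuous low-power light. Alternating opening and closing at its own frequency is the result you need, because one twitch per pulse only shows that you can drive motor output. Check the histology for labeled trigeminal motor neurons too. That leaves about ten experimental mice and six controls, which can be Cre-negative littermates given the same virus and light.

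Hold the vector money until the pilot is done, unless your stock isn't Cre-dependent, in which case order a DIO-ChR2 now. If expression is sparse despite good placement, buy a fresh prep. If it spreads too far, reduce the volume first. If passing or local axons muddy the interpretation, a soma-targeted opsin is the better purchase.

The cross wins only if you can't hit the target reliably and the driver's lifetime expression is well restricted. Setting up a breeding pair or two this week is cheap insurance against that.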